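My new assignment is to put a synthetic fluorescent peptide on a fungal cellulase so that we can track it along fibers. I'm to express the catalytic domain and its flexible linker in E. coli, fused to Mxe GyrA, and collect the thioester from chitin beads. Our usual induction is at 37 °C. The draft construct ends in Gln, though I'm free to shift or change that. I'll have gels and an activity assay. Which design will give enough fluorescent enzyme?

Gln at the end of a loose linker, in warm cells, catches my eye. The tables approve of it, but such junctions, like Lys and Arg, often lose around half to cleavage during growth. That cellulase would run straight through my chitin column. Gly has a bad name with this intein yet releases plenty of fragment.

Those observations come from a different protein, and they aren't consistent from lab to lab, so I need my own gel. I'll make several endpoints, including Gln and Gly versions of the draft. Swapping alone might not help, since the neighboring sequence could be what matters.

I'll induce small cultures for 6 hours at 25 °C. Gly's low loss there rests on thin evidence, and its behavior at 37 °C is unsettled, so I'll check intact fusion at our usual temperature too. Then I'll bind without thiols, release with MESNA, inspect the beads for leftover fusion, and ligate at equal concentrations. I'll go with whichever design gives the most active, fluorescent cellulase per liter.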